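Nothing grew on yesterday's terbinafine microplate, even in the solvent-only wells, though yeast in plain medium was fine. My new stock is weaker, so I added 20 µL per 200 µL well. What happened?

The solvent almost certainly stopped the growth. Adding 20 µL per 200 µL gives about 10%, enough DMSO or ethanol to inhibit yeast severely, and your solvent-only wells show that it happened without any terbinafine.

1. Make a stronger stock so that you add only 2 µL per well, giving 1% solvent. Terbinafine hydrochloride dissolves readily at 10 mM in DMSO, which allows a top dose of 100 µM.
2. Prepare the dilution series in solvent at 100 times the final concentrations, so every well gets the same amount. For easier pipetting, mix 10 µL of each into 490 µL of medium, check for cloudiness, then combine 100 µL with 100 µL of cells.
3. Use a fresh culture at your usual starting density, and include 1% solvent, plain medium and cell-free wells.

If you must use the weak stock, lower the top dose or first test 0, 0.5, 1, 2, 5 and 10% solvent, then use the highest level that leaves growth unchanged. Running that series in a spare row will also confirm the diagnosis.

If even 1% blocks growth, check that the right solvent was used and remake the stock from a fresh bottle. Yesterday's plate says nothing about terbinafine sensitivity, so don't use it to choose your dose range.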